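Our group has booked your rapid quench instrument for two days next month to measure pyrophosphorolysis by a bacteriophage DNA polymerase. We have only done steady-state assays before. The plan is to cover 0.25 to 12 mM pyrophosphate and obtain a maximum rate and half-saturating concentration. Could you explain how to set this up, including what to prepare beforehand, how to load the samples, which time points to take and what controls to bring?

I'd run single-turnover reactions, keeping PPi and Mg apart until the instrument mixes them. Above roughly 5 mM PPi they precipitate, but this takes around 30 s, so a fast reaction can finish first. Try it by hand before coming, at 10 s to 10 min, because pyrophosphorolysis can be too slow for that, and you may only need the instrument for the earliest points.

1. Prepare a primer radiolabeled at its 3'-terminal nucleotide, annealed to a slight excess of template, and confirm that it extends fully. You'll follow label release as dNTP by TLC. Use exonuclease-deficient enzyme if yours proofreads, since excision also removes label. Measure the active enzyme concentration if possible.

2. Load one sample loop with 400 nM active enzyme, 100 nM DNA and twice the final PPi, without Mg. Load the other with 25 mM Mg and 40 µM of the same dNTP, unlabeled, to block label reincorporation and further shortening. Mixing halves everything. Put Mg-free reaction buffer in the drive syringes and 0.5 M EDTA in the quench syringe. Allow roughly 20 µL per side per shot, and bring double the total.

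3. Use final PPi concentrations of 0.25, 0.5, 1, 2, 4, 8 and 12 mM, with the pH adjusted. Time the clouding beforehand in your buffer at your temperature, and keep concentrations where several half-lives fit before it.

4. On day one, scout low and high PPi at 0.01, 0.03, 0.1, 0.3, 1, 3, 10, 30 and 100 s, and analyze them that day. On day two, take about ten points per concentration, spanning a fifth of a half-life to six half-lives, stopping before clouding. Rinse and dry the loops between shots.

5. Include a prequenched zero, a no-PPi time course, forward extension, and doubled enzyme to confirm saturation. At low PPi, check that loading it on either side gives the same curve, to test for binding without metal. Repeat one condition at the end to check stability.

Fit the fraction released to an exponential, then rate against PPi to a hyperbola, reporting apparent constants. PPi binds Mg, but don't rescale rates for that, since they may barely change if a step other than chemistry is limiting. If early rates fall at high PPi, repeat with more Mg. If late points stall, suspect precipitation. If amplitudes rise with PPi, reincorporation may be contributing and a reversible model is better. If rates never level off, report the slope and a lower limit for the maximum.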